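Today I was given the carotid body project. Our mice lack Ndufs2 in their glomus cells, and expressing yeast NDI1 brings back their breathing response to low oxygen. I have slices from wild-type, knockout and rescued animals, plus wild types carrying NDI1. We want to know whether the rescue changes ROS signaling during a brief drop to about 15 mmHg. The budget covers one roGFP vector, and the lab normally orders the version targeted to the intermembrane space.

Which way does NDI1 face? Into the matrix, so I should order matrix roGFP. Hypoxia normally lowers matrix ROS, but with NDI1 I expect a rise, probably because reduced ubiquinone accumulates and the stalled enzyme leaks electrons. Our usual probe would oxidize in both wild-type and rescued cells, and I would miss the difference.

I need a transgene without a GFP reporter. I'll follow each cell through baseline, hypoxia and recovery, calculate background-subtracted R = F400/F484, and subtract baseline R from R just before reoxygenation. A final 0.1 mM hydrogen peroxide pulse will check the probe.

The sign matters most. I predict negative changes in wild type and knockout, and positive changes in both NDI1 groups. Wild type with NDI1 therefore can't be my neutral control.

If NDI1 carries the response, the hypoxic rise in NADH autofluorescence should survive 1 µM rotenone. The evidence for the reversal is limited, so I'll run a pilot for size and scatter. Even a clear reversal won't prove that ROS drives the rescue, because NADH signaling returns too.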